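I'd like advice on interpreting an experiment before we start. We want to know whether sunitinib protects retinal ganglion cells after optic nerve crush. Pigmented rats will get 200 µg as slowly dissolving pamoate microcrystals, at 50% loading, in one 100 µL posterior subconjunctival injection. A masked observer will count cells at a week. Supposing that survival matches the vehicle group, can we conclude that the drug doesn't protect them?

That inference depends on delivery, and your drug has to dissolve over days from a layer spread far around the eye. A reservoir with several exits supplies all of them, and extending it can help the wasteful exits more than the useful one.

Here the useful exit is through the sclera. The others are conjunctival vessels and lymphatics, which probably take more from a broad bleb, and the needle track, through which a full bleb may leak. Neither explanation is established, but the error would run towards underexposure. You could discard a protective drug because too little reached the cells.

So a null result would show only that this regimen failed. The same mass of these crystals in a few microlitres can give several times the retinal concentration at a week, and in rats the gap may exceed tenfold, though that size is provisional. Prepare 80 mg/mL solids, inject 5 µL posteriorly, and confirm by assay that the needle delivers the full 200 µg. Give the controls 5 µL too. Add satellite animals for measuring sunitinib and its active metabolite, dissecting the retina away from the choroid and pigment epithelium, and interpret the cell counts only once you know that exposure was adequate.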